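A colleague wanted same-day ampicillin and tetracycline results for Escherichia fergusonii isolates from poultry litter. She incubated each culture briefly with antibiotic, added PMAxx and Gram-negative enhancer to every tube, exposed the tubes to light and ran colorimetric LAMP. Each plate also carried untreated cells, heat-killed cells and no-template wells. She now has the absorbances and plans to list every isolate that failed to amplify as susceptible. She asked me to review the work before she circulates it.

First, put known resistant and susceptible strains through each antibiotic exposure, and let them decide whether that drug gets enhancer. In E. coli, ampicillin followed by PMAxx with enhancer can make resistant cells read as though heat-killed. Her controls cannot reveal this, because drug-free cells tolerate the enhancer and dead cells should lose signal anyway. The dye reports permeability, which need not mean death. Dropping the enhancer everywhere is also unsafe, since tetracycline-susceptible cells can then look resistant.

I recommend repeating the work as follows.

1. Prepare both reference strains with and without each drug. Divide each preparation among no dye, dye alone and dye plus 1× enhancer. Keep the heat-killed and no-template controls.
2. Begin with about 10^7 CFU/mL, held for 30 minutes at 37°C in a final 16 µg/mL ampicillin or 8 µg/mL tetracycline. Give the dyed portions 25 µM PMAxx for 10 minutes in darkness, then 10 minutes of light on ice.
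3. Convert LAMP absorbances to (sample − blank)/(no-template control − blank). A well is positive above the no-template mean plus two standard deviations on that scale.
4. Adopt the condition that leaves exposed resistant cells near the live signal and turns susceptible cells negative. In E. coli, expect dye alone for ampicillin and dye with enhancer for tetracycline.
5. Verify by qPCR, taking ΔCt = Ct with dye − Ct without dye. Exposed resistant cells should match live controls, while susceptible cells should give larger values.
6. Carry both exposed strains in every run. If either fails, record "indeterminate," repeat under corrected conditions and confirm by broth microdilution. Handle her existing ampicillin negatives the same way.

The evidence comes from very few E. coli strains and does not establish settings for her species. Even matched conditions can miscall isolates, so her results remain presumptive until validated against microdilution.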